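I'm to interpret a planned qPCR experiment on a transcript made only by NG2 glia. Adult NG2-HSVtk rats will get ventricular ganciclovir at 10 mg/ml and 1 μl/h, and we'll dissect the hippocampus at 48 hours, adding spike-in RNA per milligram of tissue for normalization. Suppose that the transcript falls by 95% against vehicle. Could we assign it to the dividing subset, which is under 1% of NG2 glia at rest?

Shifting housekeeping genes would be the usual concern, but we're normalizing to a spike-in.

I'm less comfortable treating a subset as though its membership were fixed. If removing the members makes others join, a sustained treatment aimed at that subset can work through the entire population. What vanishes afterward then says little about the original members.

Dividing NG2 glia are just such a subset, because resting ones divide to replace lost neighbors, and probably become ganciclovir's next victims. A transcript shared equally by all NG2 glia could collapse too. We'd be announcing a marker of proliferation that might only mark the cell type.

So no, we couldn't. With 240 μg a day in these rats, I should anticipate losing some 85% of hippocampal NG2 glia by the first day and upward of 99% by the second. That hasn't held in every lab, so I'll reserve matched rats for NG2/Olig2 counts on the side that we dissect. If those cells are nearly gone, I'll report the fall as consistent with loss of the whole population. To ask about dividing cells, I'll pair in situ hybridization with Ki67 staining in untreated tissue.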